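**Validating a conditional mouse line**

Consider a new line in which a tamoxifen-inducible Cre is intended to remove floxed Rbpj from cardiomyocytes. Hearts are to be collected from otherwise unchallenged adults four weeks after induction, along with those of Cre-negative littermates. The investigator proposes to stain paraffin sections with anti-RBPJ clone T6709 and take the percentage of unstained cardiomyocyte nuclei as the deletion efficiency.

Loss of staining demonstrates deletion only when undeleted cells stain. T6709 leaves resting adult mouse myocardium almost blank despite its RBPJ, so control littermates can pass for knockouts. Injury makes this stain strong with little change in total-RBPJ staining. Whether the clone prefers Notch-activated RBPJ or merely detects the protein poorly, a blank control makes the proposed count meaningless.

Begin instead by testing a total-RBPJ antibody. Cell Signaling's rabbit monoclonal is the leading candidate, and D10A4 appears to be the appropriate clone. After heat retrieval at pH 9 and blocking with 5% BSA, apply it at 1:300 or 1:2,000 overnight at 4 °C. Since findings vary among laboratories, stain adjacent control sections with T6709, and include a section without primary antibody.

Two requirements must be met before scoring: clear staining of cardiomyocyte nuclei in Cre-negative hearts, and loss of that signal in known knockout cells. If the rabbit antibody meets both, use it with a cardiomyocyte marker to score deletion in the new line.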